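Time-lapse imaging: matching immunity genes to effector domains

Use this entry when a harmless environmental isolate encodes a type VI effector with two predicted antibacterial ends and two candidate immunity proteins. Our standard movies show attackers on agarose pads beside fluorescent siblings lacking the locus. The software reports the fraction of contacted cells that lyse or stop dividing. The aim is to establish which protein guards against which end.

1. Plan to film a second species too. Siblings may keep dividing after receiving an active domain despite lacking its immunity protein, so even perfect imaging can miss a whole pair. The frequency of this is unknown.

2. Confirm that the second species is sensitive by expressing each domain in it, exporting wall-degrading enzymes to the periplasm. Laboratory E. coli is convenient but not always susceptible.

3. Delete all the attacker's antibacterial effectors, keeping immunity and structural genes, because unrelated killing would otherwise fill the movies. Require continued Hcp secretion and no more damage than a secretion-deficient control causes. Use catalytic inactivation if deletions impair secretion.

4. Add back empty vector, the whole effector or each end with the intact secretion domain. Check export, since an unsecreted construct also looks harmless.

5. Film each attacker against both species expressing no candidate, each singly, or both. Compare within species, because their baselines differ.

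6. Record a pair when just one candidate blocks a truncation. If neither species responds, try other prey or conditions before recording inactivity.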